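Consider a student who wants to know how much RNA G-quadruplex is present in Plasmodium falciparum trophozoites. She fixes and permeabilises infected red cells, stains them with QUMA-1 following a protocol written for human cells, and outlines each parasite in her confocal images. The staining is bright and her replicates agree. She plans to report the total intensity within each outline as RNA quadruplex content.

That total would overstate the RNA signal. QUMA-1 is RNA-selective in human cells, but limited evidence indicates that much of its fluorescence in fixed parasites comes from nuclear DNA. She should first incubate parallel slides with DNase, RNases A and T1, or buffer alone for one hour at 37°C. She should then stain with QUMA-1 and DAPI, using DAPI to confirm DNA digestion. Only signal that RNase removes and DNase spares counts as candidate RNA quadruplexes. Without these controls, even perfectly reproducible staining supports no conclusion about their abundance.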